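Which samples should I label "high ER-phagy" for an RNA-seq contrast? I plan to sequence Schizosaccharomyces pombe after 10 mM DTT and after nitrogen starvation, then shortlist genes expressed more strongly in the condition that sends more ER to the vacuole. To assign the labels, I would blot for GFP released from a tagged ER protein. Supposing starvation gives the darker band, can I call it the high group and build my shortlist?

A free GFP band records two events together, delivery to the vacuole and proteolysis inside it. Your labels concern delivery, and swapping them would reverse your whole contrast. In S. pombe, 10 mM DTT can produce less free GFP than starvation while producing more autophagosomes with membrane inside. Only one comparison supports this, and its strains and time points were not matched. Even so, do not assign labels from the band.

The first thing to try is ranking by imaged delivery.

1. Use wild-type cells carrying your ER reporter and the vacuole marker Cpy1-mCherry.
2. Divide each culture between DTT and starvation.
3. At 12 and 24 hours, take aliquots for microscopy, blotting and RNA from the same flask.
4. Outline vacuoles in the red channel. After subtracting background, divide vacuolar GFP by whole-cell GFP.
5. On the blot, divide free GFP by free plus full-length GFP.
6. Compare the treatments at each time. Weaker cleavage with equal or higher vacuolar signal under DTT points to impaired proteolysis, and your proposed label would be wrong. If both are lower, DTT delivers less and your label stands.

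For a separate measure of capture, treat fusion-defective fsc1Δ cells for 12 hours, collect 50 OD600 units, and fix with 1% glutaraldehyde and 4% potassium permanganate. Dehydrate in an ethanol series, embed in Spurr's resin and section. By electron microscopy, score more than 50 autophagosome-containing cells per sample for ordinary autophagosomes and for those enclosing a ring of presumed ER. Keep those counts out of your labels, because they would exaggerate completed ER-phagy if DTT slows fusion.

Freeze the RNA aliquots until the images are scored. Then sequence a time point at which delivery clearly differs, labeling the condition with more vacuolar GFP as high.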